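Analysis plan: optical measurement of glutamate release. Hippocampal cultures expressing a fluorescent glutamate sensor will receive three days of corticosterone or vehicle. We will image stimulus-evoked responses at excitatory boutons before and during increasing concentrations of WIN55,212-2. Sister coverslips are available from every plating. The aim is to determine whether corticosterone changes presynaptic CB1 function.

Matching WIN curves will not establish intact CB1. This efficacious agonist probably needs few receptors, so even its EC50 can survive severe functional loss. We will therefore also test endogenous agonist 2-AG (0.1–10 µM) and partial agonist THC (0.01–1 µM), stimulating at 0.1 Hz. We will calculate inhibition as 100 × (1 − drug response/baseline response), fit logistic curves, and compare EC50s and maxima. Weaker responses to both will indicate impaired CB1 signaling, whatever WIN shows. Because findings differ between laboratories, we will check this pattern across independent platings.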